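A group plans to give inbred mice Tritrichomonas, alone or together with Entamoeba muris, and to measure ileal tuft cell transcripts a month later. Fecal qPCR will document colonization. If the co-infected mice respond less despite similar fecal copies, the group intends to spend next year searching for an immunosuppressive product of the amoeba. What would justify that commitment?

**Would matching fecal copies justify it?**
No. In C57BL/6J mice, simultaneous co-infection lowers cecal Tritrichomonas without lowering fecal copies, and tuft transcripts follow the cecal burden. Having fewer protists probably explains most of the weaker response.

**What should the group measure?**
It should run Tritrichomonas qPCR on cecal contents, plot each mouse's transcripts against those copies, and fit expression against burden, group and sex.

**What result would change that reading?**
Lower expression in co-infected mice at comparable cecal burdens would suggest something additional. The group should postpone the search unless that gap appears.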